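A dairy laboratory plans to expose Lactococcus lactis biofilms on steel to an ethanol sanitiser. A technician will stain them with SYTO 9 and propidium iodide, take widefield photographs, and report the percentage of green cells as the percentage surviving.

**Why might that percentage mislead?**

In ethanol-treated staphylococcal biofilms, many green cells are hollow rings, probably damaged, which can look filled in widefield photographs. That is a reason to check Lactococcus, though findings vary among laboratories.

**How should the technician check?**

Image untreated, sanitised and ethanol-killed samples finely enough to distinguish rims from centres, tally rings separately, and plate matching samples.

**Suppose rings become commoner as colonies decline. What follows?**

Score rings as damaged, keeping them in the total but out of the intact count, and base reported survival on the plates.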